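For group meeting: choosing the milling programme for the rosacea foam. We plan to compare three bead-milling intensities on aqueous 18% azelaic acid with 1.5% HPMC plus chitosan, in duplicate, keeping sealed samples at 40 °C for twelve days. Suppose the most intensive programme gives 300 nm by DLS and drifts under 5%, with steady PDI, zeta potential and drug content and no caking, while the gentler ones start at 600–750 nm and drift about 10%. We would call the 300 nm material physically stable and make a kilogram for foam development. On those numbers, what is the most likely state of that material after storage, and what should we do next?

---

Do the steady numbers show that the crystals stayed small? I first need to ask what each measurement sees. Drug content is unchanged by crystal growth. Zeta potential largely reflects the chitosan. An absence of caking says little in a viscous polymer mixture. So the claim rests almost entirely on DLS.

Would I expect this drug to remain at 300 nm? Not readily. Azelaic acid dissolves in water at roughly 2 g/L at room temperature, and considerably more when warm. That is very soluble for a nanosuspension. It favours Ostwald ripening at 40 °C, followed by further crystallisation on cooling. HPMC may slow this, but I would not count on it stopping growth.

Could DLS miss that? Easily. An 18% suspension normally needs heavy dilution. A hundredfold dilution in water gives 1.8 g/L, at which most or all of the drug can dissolve. The remaining signal could come from polymer aggregates or milling debris. Even in a saturated diluent, large crystals can settle out of the beam and leave a steady fine fraction.

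Doesn't the difference between programmes prove that the signal is drug? No. Harder milling can also break up polymer aggregates and shorten chains, giving a smaller, reproducible size. Duplicates would repeat the same artefact.

I think the stored material most likely contains substantial micron-sized crystals, despite the steady 300 nm reading. I am moderately confident of that growth, and very confident that these measurements cannot exclude it.

I would hold the kilogram batch. Next, examine undiluted fresh and stored samples from all three programmes by polarised light microscopy, under sealed coverslips. Large birefringent plates or needles would settle the matter quickly. Then measure the volume distribution by laser diffraction in filtered, drug-saturated medium at a controlled temperature. Choose the programme on those results, and scale up only if the coarse fraction stays acceptable.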